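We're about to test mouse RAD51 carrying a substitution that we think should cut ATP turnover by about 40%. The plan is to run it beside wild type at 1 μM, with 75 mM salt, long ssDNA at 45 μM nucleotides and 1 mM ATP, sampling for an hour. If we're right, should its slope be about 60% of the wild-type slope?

That prediction assumes a lavish supply of activator brings out each protein's full activity. But a treatment that helps in moderation often gives back its gains at the extreme. People who coat implants meet this when a thick water-loving layer provokes the scarring that a very thin one prevents, probably because the surface roughens.

Your equivalent of the thick layer is DNA at 45 nucleotides per protomer. I suspect that it will pull wild type down and leave the slopes closer than you predict, tempting you to abandon a correct idea.

In human RAD51, turnover climbs to a peak and then drops as ssDNA is added, and a surplus can make wild type indistinguishable from a variant with just over half its best rate. The mouse protein needs its own check.

Run each protein with 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides. Test your prediction where wild type peaks, probably near 3 μM, or three nucleotides per protomer. A purely catalytic defect should lower the peak without moving it, while poor binding or assembly should push it toward more DNA.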